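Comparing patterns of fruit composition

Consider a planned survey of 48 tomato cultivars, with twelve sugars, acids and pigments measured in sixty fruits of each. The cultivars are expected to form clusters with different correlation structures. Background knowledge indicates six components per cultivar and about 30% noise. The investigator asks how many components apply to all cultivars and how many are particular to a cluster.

Most people would begin by fitting principal components to each cluster, rotating the solutions, and calling components shared when Tucker congruence reaches .95. At this noise level, however, an exactly shared component misses that mark about half the time even under rotation to maximal congruence. Under varimax it nearly always misses. A low value therefore does not demonstrate a difference.

Common and cluster-specific simultaneous component analysis instead builds sharing into a single model. Its success depends heavily on the total number of components. For simulated data that follow the model, it recovers the shared count close to nine times in ten when the total is supplied, and only about one time in two when a scree test supplies it. Our investigator should therefore use six. Lacking that knowledge, she would apply a scree test to models without sharing and also examine the runner-up for interpretability, since weak components and heavy noise often produce undercounts. The same kind of test chooses the number of clusters.

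Standardize the variables within cultivars. Common components receive one set of loadings, specific components receive one set per cluster, and scores within each cultivar are uncorrelated with unit variance. Estimate scores, loadings and memberships by alternating least squares to convergence. To limit local minima, take the best result from 26 starting partitions, 25 random and one from the all-specific model. Then rotate the common and specific blocks separately.

With clusters constant in number, obtain explained variance R(s) for one through six specific components, and find the maximum of

[R(s)−R(s−1)]/[R(s+1)−R(s)].

Only two through five can win, so plot all the values together with the all-common fit. With a total below four, fit and interpretability would replace the ratio.

Mistakes tend to overstate sharing, particularly when specific components resemble one another. If the curve is nearly flat beyond s, the investigator should describe 6−s components as shared, without asserting that they are identical.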